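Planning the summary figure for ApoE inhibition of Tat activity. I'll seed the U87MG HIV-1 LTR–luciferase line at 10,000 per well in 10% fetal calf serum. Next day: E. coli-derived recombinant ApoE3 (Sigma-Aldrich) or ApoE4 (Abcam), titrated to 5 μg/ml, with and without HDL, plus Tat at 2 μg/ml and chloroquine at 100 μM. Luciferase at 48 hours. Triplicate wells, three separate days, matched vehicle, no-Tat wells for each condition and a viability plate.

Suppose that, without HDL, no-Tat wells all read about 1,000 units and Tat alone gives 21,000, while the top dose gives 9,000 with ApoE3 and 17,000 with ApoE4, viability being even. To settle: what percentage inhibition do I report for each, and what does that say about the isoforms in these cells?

I need the Tat-dependent signal, so I subtract the 1,000-unit baseline first. That leaves 20,000 units for Tat alone, 8,000 with ApoE3 and 16,000 with ApoE4, or 40% and 80% of the response remaining.

Both proteins come from E. coli, so I wonder whether endotoxin could be responsible. It can activate NF-κB, which drives the LTR, and a dirtier ApoE4 might then look like a weaker inhibitor. At a typical specification of under 1 EU per microgram, the top dose would bring at most roughly 0.5 ng/ml. To explain the gap, that would have to double the Tat-dependent output, or more than halve it in the ApoE3 wells, while leaving basal activity untouched. My no-Tat wells all read about 1,000, and viability is even. An effect confined to Tat-treated wells is possible, but those controls make it unlikely.

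The different suppliers also give me pause, since the preparations could differ in active protein content. On a simple saturation curve, however, moving from 20% to 60% inhibition takes about sixfold more active protein. That is well beyond ordinary concentration error, so the ApoE4 would have to be largely inactive. I have no sign of that, though I will name the sources in the legend.

I will report 60% inhibition for ApoE3 and 20% for ApoE4 at 5 μg/ml without added HDL, calculated as 100 × (Tat alone − treated)/(Tat alone − no Tat) within each day. In these cells and with these preparations, ApoE3 restricts Tat-driven LTR activation more effectively than ApoE4, giving three times the inhibition at this dose. Any statement about relative potency must come from the full titrations, and the reporter alone does not tell me which step, such as Tat uptake, is affected.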